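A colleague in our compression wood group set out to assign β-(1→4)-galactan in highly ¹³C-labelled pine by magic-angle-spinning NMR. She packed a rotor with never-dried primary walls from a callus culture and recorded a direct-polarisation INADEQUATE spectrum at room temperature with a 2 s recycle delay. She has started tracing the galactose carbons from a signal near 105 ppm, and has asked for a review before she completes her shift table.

This approach runs into trouble when galactan is relatively immobile and disordered, as it is in severe pine compression wood. There its broad lines overlap cellulose, and assignment calls for short-mixing spin diffusion spectra with opposite-wood subtraction. Her rotor, however, contains hydrated primary walls from callus. Galactan in such walls is mobile, so direct-polarisation INADEQUATE with fast recycling is the right choice. She should finish in the usual way.

1. Keep the sample hydrated and retain the 2 s delay. Mobile carbons recover quickly between scans, while much of the rigid cellulose signal is suppressed.
2. Check the chemical shift referencing, and process with only light broadening so that closely spaced lines remain distinct.
3. Identify bonded pairs. Two directly bonded carbons appear at the same double-quantum coordinate, which equals the sum of their individual shifts.
4. Start from C1 near 105 ppm and find its C2 partner. Move to the other pair containing that C2 shift to locate C3, and continue through C4, C5 and C6.
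5. Compare the finished chain with the expected backbone pattern. C4 should lie near 78.5 ppm, C2, C3 and C5 within about 72–76 ppm, and C6 near 62 ppm. An unbroken chain matters because other wall sugars share some of these shifts.
6. Trace terminal galactose separately, working outwards from its C4 near 69.5 ppm. These signals may be weaker, and any link she cannot follow should be left unassigned.
7. Support the identification with sugar analysis or immunolabelling on another portion of the culture.

Her table should state the tissue, its hydration and the recycle delay. Because the experiment favours mobile components, its intensities should not be presented as wall composition. The spectrum she already has suits her question, and she can go ahead and complete the assignment from it.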